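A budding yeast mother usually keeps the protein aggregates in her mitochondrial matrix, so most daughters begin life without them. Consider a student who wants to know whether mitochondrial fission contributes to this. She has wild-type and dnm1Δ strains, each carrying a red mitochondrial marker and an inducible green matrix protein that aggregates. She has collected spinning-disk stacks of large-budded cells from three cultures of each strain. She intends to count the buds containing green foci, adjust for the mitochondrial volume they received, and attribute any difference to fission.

Her only mutant can still fuse its mitochondria. Unopposed fusion produces nets, where aggregates preferentially cluster. A dnm1Δ mother may therefore retain aggregates as well as wild type, or better, even if fission normally helps. Adjusting for volume cannot repair this, because aggregates are unevenly distributed. Shape must be controlled genetically.

1. Make dnm1Δ fzo1Δ the main test, because it lacks fission but stays tubular. Keep dnm1Δ as a morphology control.
2. Add dnm1Δ mgm1Δ to probe residual clustering through the matrix, which is thought to be discontinuous in this tubular strain.
3. In both constructions, delete DNM1 first, since losing fusion first causes fragmentation and mitochondrial DNA loss. Preferably integrate the reporter last.
4. Image mitochondria about every ten seconds to confirm tubules and absent fission.
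5. Induce the reporter for about 90 minutes to produce several aggregates. Follow cells for at least another 90 minutes, recording aggregate number, mean distance from their centroid, and location in nets or tubules.
6. Score the fraction of buds receiving any aggregate in roughly 150–300 cells per strain. Also compare at matched starting counts.
7. Estimate the diffusive encounter time as t = x²/(2D), where x is aggregate spacing and D is their diffusion coefficient relative to the mitochondrion. A time much longer than clustering takes argues against diffusion alone.

Expect slower clustering and greater inheritance in dnm1Δ fzo1Δ than in wild type, and almost no clustering with the greatest inheritance in dnm1Δ mgm1Δ. This would support a role for remodeling, although neither strain separates fission from fusion, and Mgm1 also shapes cristae. To examine placement, map wild-type fission sites from the aggregate edge (0) to the nearest tip or branch point (1) and test for uniformity. The evidence rests on one model protein in one background, so measure effect sizes in your own strains.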